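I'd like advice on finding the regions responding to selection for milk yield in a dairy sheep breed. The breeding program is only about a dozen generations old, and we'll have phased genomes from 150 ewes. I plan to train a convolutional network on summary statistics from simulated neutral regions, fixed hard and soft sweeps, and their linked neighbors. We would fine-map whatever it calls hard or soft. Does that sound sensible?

After a dozen generations, many favored alleles will still be segregating, and your shortlist could miss them. With simulated mosquitoes, this training scheme labels most centered partial hard sweeps as linked, possibly because one common haplotype among diverse others resembles the flank of a finished sweep. Few are labeled soft.

The picture changes depending on whose lab you ask, so get an answer for your sheep. Using the breed's inferred history, simulate a few hundred centered hard sweeps for each endpoint of 0.3, 0.6 and 0.9. Classify them together with fixed sweeps and neutral regions.

If they are frequently misassigned, expand to nine classes by adding partial hard, partial soft and a linked version of each. Use 2,000 simulations per class, with partial sweeps ending between 0.20 and 0.99, and include iHS and SAFE summaries. In the mosquito setting, this brings back most partial hard sweeps and costs the existing classes little.

If fresh sheep simulations show better detection, with false positives and original-class accuracy about level, adopt the larger model and fine-map its partial calls along with the completed ones.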